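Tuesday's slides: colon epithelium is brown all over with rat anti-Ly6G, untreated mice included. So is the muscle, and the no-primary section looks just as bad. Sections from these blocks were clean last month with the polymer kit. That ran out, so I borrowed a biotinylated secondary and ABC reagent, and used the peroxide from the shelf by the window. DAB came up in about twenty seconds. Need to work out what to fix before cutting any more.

My best bet is endogenous biotin, since the background arrived with ABC. The borrowed secondary could also be binding mouse IgG, particularly in muscle and stroma, if it isn't mouse-adsorbed. Third is the peroxide, which may have died by the window, although failed quenching should mainly show in red cells and granulocytes. The no-primary result clears the Ly6G antibody, and last month's staining clears the blocks.

I can separate these with four spare sections, all without primary: old peroxide then DAB; fresh peroxide then DAB; fresh peroxide, ABC and DAB; and fresh peroxide, secondary, ABC and DAB. Brown in only the first means bad peroxide. Brown appearing with ABC means biotin or overly strong ABC, and brown appearing only with secondary implicates that antibody.

The simplest fix is to reorder the same polymer kit and replace the peroxide, using 3% for ten minutes. If I can't wait, I'll block with avidin then biotin for 15 minutes each, and use a mouse-adsorbed anti-rat at about 1:200 to 1:500, after 5% serum from its host species.

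Twenty seconds is very fast, so I'll also check the ABC and DAB dilutions. No more cutting until a known inflamed section develops over a few minutes while its no-primary partner stays clean.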